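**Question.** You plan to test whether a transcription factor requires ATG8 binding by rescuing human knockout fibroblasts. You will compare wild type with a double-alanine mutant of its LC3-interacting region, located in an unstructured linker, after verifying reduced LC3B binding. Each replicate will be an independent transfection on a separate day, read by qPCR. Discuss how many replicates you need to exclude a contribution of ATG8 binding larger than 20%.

**Model answer.** Pseudoreplication is the familiar objection, but independent transfections on separate days answer it. More serious is the assumption that the intervention removes the activity under test. An incomplete block understates dependence, and repetition only makes the understatement more precise. Preservative doses of azide, for instance, leave Salmonella biofilms metabolizing, so a compound that disperses them can falsely seem to need no metabolism.

Here the mutation is the block and rescue is the response. If some ATG8s remain bound, a narrow confidence interval could exclude 20% even though the true dependence is much larger.

No replicate number is adequate until the mutant is validated. In at least one factor, two alanines impair LC3B binding while leaving most paralog interactions and rescue largely intact. I would build a deletion of the core and C-terminal flank in parallel, covering −1 through +8 from the aromatic residue, and test both against all six paralogs. I would require strong loss of every wild-type interaction, with normal abundance, localization, turnover and DNA binding. Only then would I calculate replicates from pilot variance, using a qualifying mutant for the main comparison.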